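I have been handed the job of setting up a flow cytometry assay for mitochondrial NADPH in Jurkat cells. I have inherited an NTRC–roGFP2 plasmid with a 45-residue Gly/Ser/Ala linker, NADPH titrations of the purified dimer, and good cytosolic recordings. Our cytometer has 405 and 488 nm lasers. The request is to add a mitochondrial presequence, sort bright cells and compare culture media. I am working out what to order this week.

A cytometer adds up fluorescence from the whole cell, so my ratio will be mitochondrial only if the protein gets there. The inherited data say nothing about that. With a 45-residue linker, this fusion can stay in the cytosol despite a presequence, and I could sort beautifully bright cells that report on the wrong compartment.

I will therefore change the length first. My main order is the ordinary cytochrome c oxidase subunit 8 presequence, NTRC with both catalytic domains, 30 residues of Gly/Ser/Ala and roGFP2. That should preserve the NADPH response. I will order the 45-residue equivalent too, and leave stronger presequences and other compositions for later.

The support for this is qualitative, so I need microscope images of both against a mitochondrial marker before sorting. Whichever localizes must also respond when I perturb NADPH supply. Its control gets the same linker, with the four active-site cysteines changed to serines. Finally, I need fully reduced and oxidized tubes for calibration, plus time-matched untreated tubes, since waiting in nutrient-poor buffer can oxidize the signal.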